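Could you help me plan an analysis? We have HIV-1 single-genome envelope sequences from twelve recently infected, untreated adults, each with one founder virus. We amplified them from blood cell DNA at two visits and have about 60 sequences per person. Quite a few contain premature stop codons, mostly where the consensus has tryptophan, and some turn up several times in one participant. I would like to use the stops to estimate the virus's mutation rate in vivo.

Stops at tryptophan codons in cellular DNA suggest APOBEC3 editing. Editing can swamp polymerase errors and hit the same site independently even among 60 genomes, so separating it out matters most.

1. Align each sequence to its founder consensus, and look for excess guanine-to-adenine changes in APOBEC3-preferred contexts.

2. If you find them, give those target sites their own rate. Merge repeats there only with evidence of common descent, such as shared linked mutations outside hotspots. Automatic merging could discard half or more of the real edits.

3. At the other sites, pool both visits and count each particular stop substitution once per participant to obtain N. Chance matches are negligible here, whereas defective genomes can persist and be copied, so counting every carrier would inflate the rate.

4. Sum the possible stop-creating substitutions at those other sites over all sequences, identical ones included, to obtain T.

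5. Report μ = 3N/T with an exact Poisson interval, a list of repeats and the unmerged estimate.

Expect few remaining events and a wide interval. Stops seen once may also be inherited, so compare your answer with an estimate from early sequence diversification.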